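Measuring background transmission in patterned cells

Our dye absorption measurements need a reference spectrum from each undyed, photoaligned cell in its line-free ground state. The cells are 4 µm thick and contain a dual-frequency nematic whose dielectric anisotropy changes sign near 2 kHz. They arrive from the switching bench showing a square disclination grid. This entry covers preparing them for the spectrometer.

1. Apply about 8 Vrms and sweep from 6 kHz to 1 kHz over tens of seconds. Strong director fluctuations near the crossover break up the lines. Low-frequency drive alone can let the grid partly return, contaminating your reference.
2. Hold at 1 kHz until the cell is mostly vertical and line-free, then switch off so it relaxes.
3. Inspect at zero field, also without polarizers, which can hide lines. Reliability is unquantified, so check before every spectrum.
4. If grid patches remain, sweep again more slowly. Otherwise, record the reference.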